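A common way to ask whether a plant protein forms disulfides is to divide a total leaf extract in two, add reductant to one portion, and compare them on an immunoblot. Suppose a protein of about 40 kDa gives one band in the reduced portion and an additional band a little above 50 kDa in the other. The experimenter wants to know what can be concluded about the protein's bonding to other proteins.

The signal at any position has two sources:

Observed signal = target signal + background.

Subtracting one lane from the other gives:

Unreduced signal − reduced signal = change in target signal + change in background.

Reading the extra band as a complex assumes that the last term is zero. Near 50–55 kDa, that assumption is unsafe. The Rubisco large subunit is so abundant there that even weak antibody binding shows, and omitting reductant can increase this signal. The size and mechanism of the increase are not established, so it must be checked for each antibody.

It follows that background has to be measured without reductant. First, overlay the signal on the membrane's total protein stain, and provisionally assign a band with Rubisco's position and shape to background. Then run unreduced knockout extract, in which target signal is zero, so any remaining band is off-target. Lacking a knockout, use preimmune serum, an unrelated antibody and secondary alone, or deplete Rubisco.

Finally, a complex consumes monomer, so an undiminished monomer also favors background, provided the forms transfer and are detected similarly.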